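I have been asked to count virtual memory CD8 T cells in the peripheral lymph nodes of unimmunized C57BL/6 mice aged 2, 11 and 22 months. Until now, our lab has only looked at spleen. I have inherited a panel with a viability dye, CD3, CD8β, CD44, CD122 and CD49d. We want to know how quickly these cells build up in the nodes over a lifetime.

Ordinarily I would count everything CD44hi CD122hi CD49dlo, but that includes Ly49+ regulatory CD8 cells. In spleen, these peak in middle age and apparently do not need T-bet, so the error shifts with age and genotype. My 11-month gain could be inflated.

I will add anti-Ly49 clone 14B11, measure the positive fraction of the gate, f, in each mouse, and multiply the gate count by (1 − f). I will report both subsets. Findings differ between labs and nodes need their own validation, so I will check that Helios is concentrated in the Ly49+ cells.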